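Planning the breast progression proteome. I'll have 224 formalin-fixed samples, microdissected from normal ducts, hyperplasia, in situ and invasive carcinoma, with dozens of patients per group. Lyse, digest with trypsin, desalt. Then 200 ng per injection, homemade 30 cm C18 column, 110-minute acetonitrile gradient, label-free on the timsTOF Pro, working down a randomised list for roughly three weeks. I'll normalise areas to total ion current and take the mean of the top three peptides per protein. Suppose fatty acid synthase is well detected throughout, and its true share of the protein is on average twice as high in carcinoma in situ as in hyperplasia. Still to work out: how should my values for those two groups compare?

If I imagine finishing with the wrong fatty acid synthase ratio, my first suspect is three weeks of drift. A homemade column ages and the source gets dirty, and total ion current normalisation corrects overall sensitivity without correcting changes peculiar to individual peptides. But to bias the comparison, drift must line up with diagnosis. The randomised list spreads both groups across the same days, so even a drift of, say, 30% would mostly add scatter. With dozens of patients per group, the leftover imbalance should be roughly several percent, far short of erasing a doubling.

Working further back, what would randomised injections be unable to fix? Formalin cross-linking and block age alter peptide recovery before anything reaches the instrument. To cancel the effect, though, they would have to halve recovery of this protein relative to the rest, specifically in carcinoma in situ. Both lesions go through similar pathology processing, general losses are absorbed by equal loading and normalisation, and this large protein offers many good peptides. Nothing here suggests such a selective loss.

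Finally, I wonder about the calculation. The top three peptides can differ between runs, and interference or saturation can compress ratios. For a well-detected protein at 200 ng over a long gradient with ion mobility separation, I expect those effects to be modest. Using the same three peptides throughout keeps their response factors cancelling. Normalising to total signal also estimates share of the protein, which is the very quantity assumed to double.

So I expect the carcinoma in situ values to average about twice the hyperplasia values, a log2 difference near 1, perhaps slightly compressed. Individual patients will overlap, and drift may widen the spread, but the planned workflow should recover the group difference.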